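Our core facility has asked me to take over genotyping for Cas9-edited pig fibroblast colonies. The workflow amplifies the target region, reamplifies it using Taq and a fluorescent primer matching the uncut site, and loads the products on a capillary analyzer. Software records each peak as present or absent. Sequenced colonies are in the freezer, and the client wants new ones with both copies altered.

I can't equate a peak with wild type, because small indels can amplify at 1.5 mM MgCl₂ whatever the detector. Labs report mixed success with the remedies, so I'll test both on wild type and known one-base mutants. I'll try hotter annealing for 16–30 cycles, and finely stepped magnesium around 0.8–1.0 mM for 40–45 cycles with constant dNTPs. Wild type must peak in three repeats while mutants stay blank, and I'll check detection of about 1% wild type. Then I'll sequence colonies that give only the first-round product.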